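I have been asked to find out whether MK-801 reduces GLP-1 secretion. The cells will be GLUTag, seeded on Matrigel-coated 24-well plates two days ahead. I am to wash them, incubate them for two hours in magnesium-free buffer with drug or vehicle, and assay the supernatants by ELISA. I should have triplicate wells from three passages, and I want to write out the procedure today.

Gut cells on a coated plate without Mg²⁺ make me think of detachment. That problem arises with established adherent primary crypts, which can come off rapidly, possibly because their integrins lose grip. With crypts, I would first compare spare wells at 0 and 1.2 mM Mg²⁺.

But these are GLUTag cells. They keep normal viability and basal secretion through a two-hour assay without Mg²⁺. I have no reason to add an attachment pilot, and putting Mg²⁺ back would block the very channels I want to study.

First, I will make the base buffer from 120 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 24 mM NaHCO₃, 15 mM HEPES, 10 µM glycine and 0.1% fatty-acid-free BSA, at pH 7.4 at 37°C.

Second, I will prepare the treatments. An antagonist's effect can be missed in base buffer, so the main comparison needs 300 µM glycine and 100 µM glutamate added, with either MK-801 or vehicle. I will also include base buffer alone for basal release, and keep the solvent concentration equal everywhere.

Third, I will remove the medium, wash gently with warm base buffer, add the treatments and leave the plates for two hours at 37°C in the CO₂ incubator.

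Fourth, I will collect the supernatants onto ice, spin out any debris and measure GLP-1 against a standard curve.

Finally, I will average the triplicates and compare drug with vehicle within each passage, treating passages as my replicates. Lower release with MK-801 would support a contribution from NMDA receptors in this line. I will keep the conclusion to GLUTag, since its NMDA responses are not confirmed in primary cells.

The requested buffer suits these cells, so I am going ahead without Mg²⁺.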